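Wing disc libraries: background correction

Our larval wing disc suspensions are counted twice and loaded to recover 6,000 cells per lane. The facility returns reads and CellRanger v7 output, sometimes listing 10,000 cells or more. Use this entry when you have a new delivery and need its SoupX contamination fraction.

Cap and trim surplus calls first, because near-empty barcodes can inflate SoupX's estimate severalfold.

1. Plot log UMIs per barcode. Excess calls plus a separate low peak suggest overcalling.
2. If both appear, rerun with `--force-cells=7200`, allowing 20% headroom.
3. Raise the cap if that peak vanishes, since you may be losing real cells.
4. Remove barcodes below this library's trough, as troughs vary. Keep any group with distinctive markers.
5. Recluster and run SoupX with the whole raw matrix. Compare nearby caps, because the margin is only a starting guess.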